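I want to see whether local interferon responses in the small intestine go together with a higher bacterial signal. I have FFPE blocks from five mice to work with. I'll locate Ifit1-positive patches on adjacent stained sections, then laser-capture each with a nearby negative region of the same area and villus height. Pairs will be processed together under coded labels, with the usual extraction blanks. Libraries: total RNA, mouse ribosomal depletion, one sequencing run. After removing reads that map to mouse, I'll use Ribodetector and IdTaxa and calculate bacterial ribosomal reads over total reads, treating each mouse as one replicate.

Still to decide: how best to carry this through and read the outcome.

My measure is a fraction, so I need to ask whether anything besides bacteria differs between the two halves of a pair. Reagent and paraffin contaminants matter in such small FFPE samples, and a fixed amount takes a larger share of a library with less tissue RNA. To fake a twofold difference that way, though, positive patches would need to yield roughly half as much RNA, consistently across mice. With the same block, area, villus height and coded processing, that seems unlikely. Contamination is more likely to add a shared floor that weakens a real contrast.

Then I consider the denominator. Leftover mouse ribosomal RNA counts towards total reads, so uneven depletion moves the fraction. But I see no reason for depletion to track Ifit1 status in pairs processed together, so it should mainly add scatter. Interferon-induced transcripts should be too small a share of total RNA to shift it much. I can check both points by comparing yields and residual ribosomal fractions, then recalculating against non-ribosomal mouse reads.

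I also want each pair to include the same amount of mucus and lumen, since a little gut content could outweigh the bacteria associated with the epithelium. A consistent outlining rule, checked on the capture images, should handle that.

I would go ahead with the design. I'd count only reads that IdTaxa confidently assigns to bacteria, excluding mitochondrial and chloroplast assignments, and compare their amounts and taxa with the blanks. Then I'd average the positive-to-negative log ratios within each mouse and report all five values with their mean and interval. Consistently higher fractions, made up of plausible gut taxa above background, would support an association between interferon patches and local bacterial RNA, without showing causation or viability. Similar fractions well above background would argue against a large difference if the interval is tight, while signals resembling the blanks would leave the question open.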